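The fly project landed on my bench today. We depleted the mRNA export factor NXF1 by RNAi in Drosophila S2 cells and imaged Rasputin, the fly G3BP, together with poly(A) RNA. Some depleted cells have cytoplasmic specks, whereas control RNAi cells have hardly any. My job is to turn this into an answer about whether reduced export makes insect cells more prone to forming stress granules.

I could get the direction backwards by counting specks. Less export should leave less cytoplasmic mRNA to build granules from, and resting controls cannot show a decrease.

I therefore need control and depleted cells, each with and without arsenite. The usual 0.25 mM for the final 30 minutes comes from human cancer cells, as does the limited evidence for suppression, so I'll titrate until most S2 controls respond. I'll score positive cells and granule area across several depletion times, nesting areas by experiment.

The specks also need identifying. Madrasin puncta carry G3BP1 and poly(A) without being canonical granules, and mine might be similar. With arsenite granules as my reference, I'll take line profiles for fly eIF3b, eIF4B and RPS6, try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and measure relative eIF2α phosphorylation. No single test decides it. Until then, they are "stress-like granules".

If challenged cells assemble fewer granules, I'll confirm with another knockdown and stressor, then check that cytoplasmic poly(A) falls while transcription and arsenite-induced phosphorylation persist.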